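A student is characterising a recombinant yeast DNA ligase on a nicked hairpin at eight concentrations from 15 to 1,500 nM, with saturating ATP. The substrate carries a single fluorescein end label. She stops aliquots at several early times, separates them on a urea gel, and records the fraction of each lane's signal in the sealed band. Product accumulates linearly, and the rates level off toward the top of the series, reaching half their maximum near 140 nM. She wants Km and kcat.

The usual approach fits a series reaching about ten times Km, and its weakness is that it assumes the signal tracks product throughout. That can fail when ligation is read from the brightening of a quenched molecular beacon, whose response may lag above a few hundred nanomolar. One then fits below that ceiling and checks any downturn independently. Here, however, product is physically separated and has no quencher, so no beacon response stands between sealing and detection. The whole series can be used.

At starting concentration [S], a sealed fraction f represents [P] = f[S]. The initial rate is therefore v = [S] × df/dt. The multiplication matters because the fraction alone falls as the enzyme saturates.

At steady state, with substrate in excess over enzyme, the occupied share of enzyme is [S]/(Km + [S]). Occupied enzyme turns over at kcat, giving v = Vmax[S]/(Km + [S]), where Vmax = kcat[E].

She should fit all eight concentrations by nonlinear regression and divide Vmax by the enzyme concentration. The highest points define the plateau and belong in the fit.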